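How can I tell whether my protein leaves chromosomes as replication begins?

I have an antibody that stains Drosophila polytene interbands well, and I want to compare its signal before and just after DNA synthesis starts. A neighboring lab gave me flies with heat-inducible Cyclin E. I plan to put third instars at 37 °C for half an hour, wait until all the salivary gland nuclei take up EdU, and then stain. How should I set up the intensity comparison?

Change the pulse to 35 °C before measuring any intensities. With hsp70-CycE, a 37 °C shock makes nuclei start late and at different times. When all of them label, two to three hours on, your "just started" group will be a mixture of stages, and a brief loss of protein could average away. The likely cause is that 37 °C blocks general transcription and cells restart it unevenly. At 35 °C, entry fits within roughly 20 minutes.

1. Collect third instars close to pupation. Younger animals are still endocycling, which would contaminate both groups with natural S phases.
2. Keep them at 35 °C for 30 minutes in a moist, ventilated tube, confined below the waterline.
3. Move them to room temperature and start a timer.
4. Dissect at 70 minutes for the first entrants, or at 90 minutes for labeling in essentially every nucleus.
5. Give the glands 7–10 minutes in PBS with 4 µM EdU, fix at once, and stain.

Calibrate first, because the temperature advantage rests on qualitative observations and these times apply to SuUR mutants raised at 18 °C. Take samples every ten minutes between 60 and 100 minutes, with unheated larvae of the same stage. Use the first time at which nearly all nuclei look early. That means faint general labeling, a few dozen bright sites in puffs and loose regions, and blank compact bands, followed by brighter paired stripes. Exclude nuclei labeled only at thick bands and the chromocenter, which are probably finishing a natural round.

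Then compare early nuclei with EdU-negative ones under identical imaging settings, including heated larvae without the transgene to control for heat itself. Check that your loci label similarly in natural early S phase. Stay within about three hours of the pulse, after which induced replication seems to stall and is hard to tell from natural replication.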